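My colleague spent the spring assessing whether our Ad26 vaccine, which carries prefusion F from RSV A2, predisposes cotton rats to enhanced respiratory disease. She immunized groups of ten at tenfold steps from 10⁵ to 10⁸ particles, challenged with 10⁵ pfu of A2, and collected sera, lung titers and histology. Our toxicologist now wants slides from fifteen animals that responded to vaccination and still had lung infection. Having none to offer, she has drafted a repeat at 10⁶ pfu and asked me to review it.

The repeat is unlikely to supply those slides. Against the matched strain, this vaccine protects the lung in an almost all-or-none way. Nonresponders become infected, while responders stay protected even at ten times the inoculum. The heavier challenge also tends to increase alveolitis in vaccinees and controls alike, clouding the main endpoint.

She should keep 10⁵ pfu, switch to RSV B Wash 18537, and place most animals at 2×10⁵ to 6×10⁵ vaccine particles, weighted toward the bottom. Both changes matter. A marginal response can let the other subgroup through, but from 10⁶ particles upward cross-protection stops nearly all of it. Her tenfold series skips the useful range entirely.

I would rewrite the protocol as follows.

1. Pilot our lot in two- to threefold steps to find where about three quarters seroconvert, since the window comes from only one vaccine and one B strain in adults.
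2. Bleed before challenge, counting either binding or neutralizing antibodies as positive. Challenge seven weeks after vaccination and take lungs five days later.
3. Divide fifteen by the pilot fraction that is both seropositive and infected. If that were one third, she would need 45 animals plus a margin.
4. Include formalin-inactivated vaccine, mock vaccination and prior infection controls. The first must produce significantly more alveolitis than the others.
5. Keep some protective doses, because protein vaccines have caused enhanced pathology without culturable virus.
6. Compare seronegative infected, seropositive infected and seropositive protected animals separately with every control. Pooling could conceal a small rise in the seropositive infected animals.

If an A2 arm stays, she can add lung NS1 RT-qPCR normalized to beta-actin, with positivity above the mock-challenged geometric mean plus ten standard deviations. She should check it against nasal titers and report it separately, as RNA does not establish infectious virus. Her report should also state that favorable rodent findings cannot rule out infant risk.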